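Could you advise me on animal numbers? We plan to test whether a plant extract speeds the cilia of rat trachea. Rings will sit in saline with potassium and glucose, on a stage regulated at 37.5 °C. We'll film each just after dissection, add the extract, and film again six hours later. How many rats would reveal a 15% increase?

Temperature is the usual worry with cilia, but your regulated stage covers that. My concern is that every treated reading comes from older tissue than its control reading. Isolated tissue can change pace on its own, and a before-and-after comparison credits all such change to the treatment. More animals only make that mistake more precise.

Here, six hours of waiting could pass for an active extract. I can only suspect this in rats, but in mice the rise exceeds the effect you want. Fresh mouse trachea sustains its beat frequency for twelve hours at 37.5 °C in just 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, with no added calcium, magnesium or buffer. It speeds up by roughly a third, for unknown reasons, and slows if the glucose is omitted.

Before settling numbers, run a six-hour pilot with untreated rat rings in your bath and in L-15 with 10% fetal bovine serum. That should show whether they drift, and which way. Then give each rat an extract ring and a vehicle ring, filmed at matching times, and calculate your sample size from how much that paired difference varies between rats.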